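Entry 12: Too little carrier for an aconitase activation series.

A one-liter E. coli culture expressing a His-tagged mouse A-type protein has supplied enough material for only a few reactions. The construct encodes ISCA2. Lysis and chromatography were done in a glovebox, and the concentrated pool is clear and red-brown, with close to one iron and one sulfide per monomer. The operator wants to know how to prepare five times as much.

Grow five to six liters and repeat the glovebox purification with proportionally more resin.

The atmosphere needs reconsidering when a protein is untested or fails to stay soluble and loaded. His-tagged mouse ISCA1, for instance, can precipitate during anaerobic work while keeping a usable [2Fe–2S] cluster in air. This construct, however, is ISCA2, which purifies well anaerobically, and the clear pool already holds about one cluster per dimer. There is no loss for air to remedy, and oxygen could alter the cluster.

Degas the larger buffer volumes thoroughly, keep their composition unchanged, and concentrate no further than before. Laboratories have had mixed results with these carriers, so check that the new batch reproduces the earlier iron and sulfide content and shows the expected bands near 320 and 420 nm, with shoulders near 460 and 550 nm.

Carry out the activation series anaerobically. Provide at least four irons per apo-aconitase, and include DTT, since building [4Fe–4S] from two [2Fe–2S] clusters takes electrons.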